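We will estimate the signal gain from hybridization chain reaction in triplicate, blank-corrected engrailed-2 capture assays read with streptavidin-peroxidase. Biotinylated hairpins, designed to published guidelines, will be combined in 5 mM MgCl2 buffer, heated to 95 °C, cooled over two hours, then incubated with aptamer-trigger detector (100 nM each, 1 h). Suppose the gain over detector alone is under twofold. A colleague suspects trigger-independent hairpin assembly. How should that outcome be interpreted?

Hybridization chain reaction depends on kinetic trapping. The two hairpins are more stable paired with each other than folded alone, and they remain monomeric only because their stems hide the complementary sequences until a trigger opens them.

Spontaneous leakage through closed stems is one possible cause of low gain. It would have to consume most of the hairpins, however, and well-designed, properly folded hairpins at 100 nM should leak little in an hour.

The preparation is a much larger problem. Heating the hairpins together to 95 °C removes the kinetic barrier, and cooling over two hours in magnesium lets them hybridize to each other. Much of the supply will probably be in duplexes and chains before the detector arrives. These products carry biotin but no aptamer, so they wash away. Blanks stay low and triplicates agree, while the detector picks up only leftover monomers or the occasional preformed chain.

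A gain below twofold should therefore be read as a probable artefact of annealing the hairpins together, and it says little about the amplification achievable. The colleague is right about trigger-independent assembly, but redesigning the sequences is premature. Each hairpin should be heated separately to 95 °C for about 90 seconds, snap-cooled and left for about 30 minutes at room temperature, with the two combined only when the detector is added. A native gel comparing both preparations, with and without trigger, should show trigger-free products after joint annealing and mainly monomers after separate folding. The gain should then be remeasured.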